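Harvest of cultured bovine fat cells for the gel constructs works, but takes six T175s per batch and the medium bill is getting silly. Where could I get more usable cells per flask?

Look first for harvest losses. Cultured fat cells may pellet or float, and it's hard to predict which, so check both fractions before discarding either.

1. Save the medium, washes and supernatant from one harvest. Spin at 100 to 200 × g for 5 minutes and check the pellets and any top layer with BODIPY and Hoechst to distinguish cells from oil. Pool the fractions holding intact fat cells using wide-bore tips, and check recovery against a count taken before spinning.
2. Inspect the emptied flask and any strainer. If sheets remain, use 1 mg/mL collagenase for 15 to 30 minutes at 37°C.
3. If cells are bursting, harvest 3 to 5 days after induction and finish differentiation in the gel.
4. If recovery is already good, expand low-passage cells with 2 to 5 ng/mL FGF2 and differentiate entirely in the gel, avoiding weeks of feeding flasks. Compare lipid content in one batch before switching.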